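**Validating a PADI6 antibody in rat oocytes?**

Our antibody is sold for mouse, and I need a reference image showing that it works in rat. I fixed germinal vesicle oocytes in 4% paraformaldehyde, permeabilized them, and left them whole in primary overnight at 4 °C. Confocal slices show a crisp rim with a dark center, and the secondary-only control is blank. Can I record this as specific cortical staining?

**Best answer**

The night between fixation and imaging is what catches my eye. In paraformaldehyde-fixed mouse oocytes, that delay can give PADI6 a false cortical ring, although the protein occurs throughout the cytoplasm. Incompletely fixed protein may redistribute. Your secondary-only control cannot detect this, and extra detergent does not cure it.

Repeat with fresh cells in one day. Fix in 4% paraformaldehyde for 30 minutes, wash, and permeabilize in 0.5% Triton X-100 for 30 minutes. Give three five-minute washes in PBS with 1% BSA and 0.5% normal serum. Apply primary and then secondary for one hour each at room temperature, washing after both, and mount. Avoid overnight blocking, since buffer alone can produce the ring.

Labs report mixed results, and rat may behave differently, so hold a few spare cells in buffer overnight before staining them identically. On unsaturated equatorial slices, divide mean cortical by mean interior intensity, omitting the nucleus. If waiting raises the ratio, you have an artifact. Confirm any remaining rim in sections before recording it as cortical.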